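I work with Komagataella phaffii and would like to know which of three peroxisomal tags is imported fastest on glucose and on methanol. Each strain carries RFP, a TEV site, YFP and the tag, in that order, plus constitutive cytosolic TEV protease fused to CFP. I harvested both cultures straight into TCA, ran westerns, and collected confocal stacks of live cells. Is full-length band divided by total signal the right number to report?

Report the share of RFP inside peroxisomes instead. TCA stops cleavage at harvest, but cannot undo cleavage within living cells. Peroxisomes take up folded complexes, so TEV probably enters with the reporter, and very different tags can give similar lanes. This mechanism is inferred, so check in your species whether the intact share falls below the imaging estimate.

Segment the YFP signal in unsaturated stacks. After background subtraction, divide average RFP in those regions by average cytosolic RFP, giving B. Early cleavage strands RFP outside, whereas late cleavage leaves it inside.

Next, measure v, the fraction of the cell occupied by peroxisomes, separately for each medium. Multiply mean peroxisome volume by their number per unit cell volume. Methanol enlarges these organelles enormously, so borrowing the baker's yeast value of 0.0085 would badly underestimate import.

The approximate imported share is Bv/(Bv + 1 − v), and larger means faster. Rank within each medium at matched CFP, with RFP detectable in both compartments. Confirm that protease-free cells lack a cytosolic RFP pool.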